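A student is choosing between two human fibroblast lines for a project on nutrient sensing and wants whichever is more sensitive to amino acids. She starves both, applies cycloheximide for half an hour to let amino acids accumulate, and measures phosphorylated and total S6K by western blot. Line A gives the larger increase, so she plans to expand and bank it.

1. Does her blot justify choosing A?

No. Cycloheximide also prevents renewal of NPRL2, part of the GATOR1 brake on mTORC1. Line A might simply lose it faster.

2. Could half an hour matter?

Yes. With a half-life of roughly 15 minutes, three quarters would vanish. That estimate applies to overexpressed, tagged protein, so any cycloheximide comparison needs endogenous NPRL2 tracked in both lines.

3. How should she choose?

She should omit the drug, starve for 50 minutes, resupply amino acids for 10, and compare the lines' gains in phospho-T389/total S6K over starved controls.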